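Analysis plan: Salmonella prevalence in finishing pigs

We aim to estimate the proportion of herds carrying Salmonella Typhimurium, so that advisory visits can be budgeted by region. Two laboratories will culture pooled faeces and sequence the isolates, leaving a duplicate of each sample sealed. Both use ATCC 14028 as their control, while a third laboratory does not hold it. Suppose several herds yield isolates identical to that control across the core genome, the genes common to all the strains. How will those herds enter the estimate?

We will send each matching herd's sealed duplicate to the third laboratory for culture and sequencing before classifying it. Resequencing the first isolate would merely reproduce any earlier contamination. Automatic exclusion risks underestimating prevalence, since livestock isolates in the ATCC 14028 lineage often match stocks without any known laboratory connection.

We will also obtain control-handling dates and ask farms about feed, animal movements and contact with laboratories or biological waste. After removing contaminating DNA from assemblies, we will compare genes of at least 300 base pairs with the reference. Engineered transposons indicate a laboratory source. New natural plasmids or prophages favour time outside, although stocks occasionally gain them. Most genomes offer neither clue.

Herds whose duplicates yield the same strain will count as positive. If it does not regrow and the control was handled alongside the original, we will suspect contamination and audit the batch. Other matches will remain unresolved, and we will infer no farm-to-farm spread from similarity alone. We will calculate prevalence with and without the suspect and unresolved positives, and budget against that range.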